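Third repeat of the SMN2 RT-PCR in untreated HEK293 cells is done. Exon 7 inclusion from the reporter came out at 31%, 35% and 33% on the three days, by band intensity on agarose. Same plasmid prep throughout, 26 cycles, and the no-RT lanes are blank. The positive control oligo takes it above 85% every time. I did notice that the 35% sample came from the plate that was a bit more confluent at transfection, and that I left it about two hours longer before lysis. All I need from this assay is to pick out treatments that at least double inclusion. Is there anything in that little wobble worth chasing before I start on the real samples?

No, there's nothing worth chasing. A spread of 31 to 35% across three days is very good for agarose densitometry, and measurement noise alone could explain it, whatever the confluence or lysis time contributed. A doubling means about 66%, far outside that range, and your positive control shows that the assay can read well above it.

Go ahead with the real samples, keeping the same plasmid prep and 26 cycles. Run duplicate wells, with a vehicle or scrambled oligo control and your positive oligo on each plate, and score against that day's negative control using unsaturated gel images. Repeat anything reaching about 60% in an independent transfection so that you don't lose a borderline hit.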